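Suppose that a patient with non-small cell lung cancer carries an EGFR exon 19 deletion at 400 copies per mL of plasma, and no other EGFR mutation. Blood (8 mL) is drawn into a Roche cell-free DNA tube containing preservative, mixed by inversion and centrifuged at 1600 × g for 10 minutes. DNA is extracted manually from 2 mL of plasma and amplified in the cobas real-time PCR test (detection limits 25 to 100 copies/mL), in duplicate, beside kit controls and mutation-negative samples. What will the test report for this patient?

I start with how much target is available. Two millilitres of plasma at 400 copies per mL contain about 800 mutant copies, and the concentration is four to sixteen times the stated detection limits. Even allowing for incomplete recovery and division of the eluate, I would expect roughly a hundred copies in the relevant reaction, so a chance dropout is very unlikely.

What differs between this sample and its comparators? The patient's plasma contains tube preservative, while the kit controls do not, so any effect on extraction or amplification would not cancel against them. Mutation-negative samples collected in the same tubes would reveal spurious signals, but could not directly show loss of mutant copies. The better safeguard is the internal control, which amplifies EGFR from the patient's own extract and would flag severe loss or inhibition as an invalid result.

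Could the preservative have a large enough effect? Detection limits expressed per mL of plasma already include ordinary extraction losses, so it would need to cause a further loss of about 75% or more just to bring this sample to the limit. This tube is designed for cell-free DNA PCR, it has been properly filled and mixed, and binding and washing the DNA removes soluble additives. I see no reason to expect a loss of that size. Nor do I see a plausible way for traces of preservative to generate a particular deletion, or enough of a specific point mutation to cross the calling threshold.

I therefore expect a valid result of mutation detected, EGFR exon 19 deletion, in both duplicates, with no other EGFR mutation called. The kit controls should pass, and the mutation-negative samples should report no mutation detected.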